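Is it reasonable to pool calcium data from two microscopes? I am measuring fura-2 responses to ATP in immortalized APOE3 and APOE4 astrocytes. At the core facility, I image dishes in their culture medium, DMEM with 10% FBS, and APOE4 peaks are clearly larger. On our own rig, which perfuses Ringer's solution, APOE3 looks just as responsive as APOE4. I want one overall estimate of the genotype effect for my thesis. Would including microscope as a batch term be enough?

A batch term would average over what are probably two biological states. Your Ringer's lacks serum, and losing serum or its lipoproteins for as little as two minutes can push APOE3 peaks up to the APOE4 level. Since APOE4 scarcely responds to the change, a difference of around 2.5-fold disappears. Pooling would understate the effect in serum.

At present, bath and microscope are confounded, so put all conditions on one rig. For the main comparison, use Krebs-HEPES plus 10% FBS for washing, for 20-30 minutes of recovery after loading, and for both perfusion lines, including the one carrying 100 µM ATP. For a second group, omit serum for the five minutes before recording and during it. For a third, withdraw it and then restore it for five minutes.

Calculate peak minus resting F340/F380 after background subtraction. Using at least three passages, fit genotype, medium and their interaction, and report an estimate for each bath. This behavior is known from just one cell-line pair, so verify that your APOE3 increase reverses, then try a different FBS lot.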